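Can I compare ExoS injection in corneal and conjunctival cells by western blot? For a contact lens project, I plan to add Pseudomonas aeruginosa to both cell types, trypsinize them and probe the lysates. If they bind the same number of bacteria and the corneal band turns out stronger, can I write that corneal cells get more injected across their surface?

Not from that alone. Two rat carcinoma lines with similar binding differ several-fold in both uptake and protected ExoS, so check your cells for this. Trypsin would spare ExoS from internalized bacteria, though their share of the band is uncertain.

Count inside and outside bacteria separately: antibody-label the outside ones, fix, permeabilize, then label all in another color. Those with only that color are inside. Claim surface injection only if both cell types have essentially none inside, with matching binding and viability. Otherwise, report "protected, cell-associated ExoS" alongside the counts and leave the route unassigned.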